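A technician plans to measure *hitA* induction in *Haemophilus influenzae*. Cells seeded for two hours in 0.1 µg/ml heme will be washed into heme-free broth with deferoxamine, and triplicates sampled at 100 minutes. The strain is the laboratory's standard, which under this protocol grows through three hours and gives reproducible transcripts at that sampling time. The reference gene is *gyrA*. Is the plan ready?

**Solution.** A lean preparation precedes a deprivation, and cells can import a handicap from one stage into the next. Yeast that have exhausted their glucose in minimal medium, for instance, use the ADH2 promoter far more weakly than yeast raised on ethanol, although both are consuming ethanol.

For such a handicap to matter here, the strain must be sensitive to its seeding. Sensitive strains, probably short of stored heme, can give erratic RNA even at peak counts. A modest later decline then discredits the earlier samples and calls for reseeding at about 2 µg/ml.

This strain, however, keeps multiplying well beyond the harvest, and its transcripts are repeatable under these very conditions. It needs no additional heme. Keep the seed at 0.1 µg/ml, harvest at 100 minutes, and calculate induction against replete controls as usual.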